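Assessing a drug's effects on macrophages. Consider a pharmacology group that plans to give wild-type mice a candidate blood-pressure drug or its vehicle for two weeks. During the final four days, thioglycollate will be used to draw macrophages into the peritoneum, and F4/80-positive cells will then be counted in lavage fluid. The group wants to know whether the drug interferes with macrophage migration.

Equal counts would show equal accumulation, which can coexist with impaired movement. The known example is genetic: HO-1+/− mice have ordinary day-4 counts, yet their macrophages cross transwell filters less readily. It is unproven whether drug effects are concealed likewise, so begin with the approach that works in those mice and check motility directly.

On day 4, split both the drug and vehicle groups. Inject either 1.25 µg LPS in 250 µL or PBS intraperitoneally, and lavage four hours later. Subtract the mean LPS count from the mean PBS count within each group, then test whether these two reductions differ.

A drug might alter responsiveness to LPS itself, so a smaller reduction need not mean slower exit. Whatever the counts, load 100,000 live, adherence-purified macrophages from mice spared LPS above 5 µm pores, in serum-free medium with 0.5% BSA. Provide lower wells with and without 10 ng/mL MCP-1, and count the underside at 18 hours. Clear the drug on this point only if both assays closely match vehicle.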